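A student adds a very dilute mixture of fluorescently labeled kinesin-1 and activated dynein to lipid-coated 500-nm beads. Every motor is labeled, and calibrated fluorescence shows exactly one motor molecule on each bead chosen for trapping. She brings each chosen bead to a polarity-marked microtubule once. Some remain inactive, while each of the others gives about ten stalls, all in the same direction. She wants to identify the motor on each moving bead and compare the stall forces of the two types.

**Question 1. When would a series of one-way stalls fail to identify the motors on a bead, and does that apply here?**

It fails when a bead may carry several motors spread over its surface. Only those near the microtubule can pull, and the bead probably turns little while they are engaged. An opposing motor can then go unnoticed through any number of stalls. Such beads need to be lifted, released to tumble, and tested in fresh orientations.

Her beads each have one motor molecule. Once that molecule has pulled, there is no second one to discover, so the straightforward reading is correct.

**Question 2. How should she identify the motors and compare their forces?**

She should first read the microtubule's orientation from its polarity mark and select clear stalls using a fixed plateau criterion. She then assigns plus-directed beads to kinesin and minus-directed beads to dynein. For each stall, she calculates F = kx, where k is the calibrated trap stiffness and x is the plateau displacement from the trap center. Next she averages the forces within each bead. Finally, she compares the bead averages between the two groups, giving the difference, its confidence interval, and the number of beads in each group. Ten stalls improve the estimate for one molecule, while additional beads capture variation among molecules.

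**Question 3. Does she need more measurements before reporting these assignments?**

She does not. Reorienting a moving bead could only present the same molecule again or carry it out of reach, and neither outcome would alter its identity. She can report the assignments from the existing traces. The inactive beads should be listed as unassigned and left out of the force comparison, since they supplied neither a direction nor a stall.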